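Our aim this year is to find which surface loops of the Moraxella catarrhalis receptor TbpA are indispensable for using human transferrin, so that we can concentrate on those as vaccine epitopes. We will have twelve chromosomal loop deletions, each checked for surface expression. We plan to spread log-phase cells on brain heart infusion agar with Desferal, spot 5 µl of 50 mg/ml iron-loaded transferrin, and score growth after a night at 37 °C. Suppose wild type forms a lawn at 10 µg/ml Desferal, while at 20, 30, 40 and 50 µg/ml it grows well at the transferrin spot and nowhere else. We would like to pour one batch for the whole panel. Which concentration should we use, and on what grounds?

Wild type forms a lawn at 10 µg/ml and needs the spot from 20 upward, so the medium's usable iron runs out somewhere between those values. Its equally good growth from 20 to 50 cannot rank those concentrations. I have to think about how each would treat a mutant.

Growth at the spot shows that cells obtained iron there, by whatever route. Besides transferrin-bound iron, they could use residual iron in the agar, their own stores, or loose iron in the protein preparation. Stores should support only a few divisions, and would do so across the whole plate. Ferrioxamine is evidently not feeding them, given the bare background.

Loose iron matters more, because it would appear exactly where I score. The spot holds 250 µg of transferrin, carrying about 6 nmol of iron, so a 5% unbound excess would be 0.3 nmol. At 20 µg/ml there might be almost no spare chelator to capture it, and a dead receptor could look functional. Going to 30 adds about 15 µM Desferal, or 1.5 nmol in roughly 0.1 ml of agar beneath the spot. That should cover modest contamination and leave room for variation in a new batch.

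Would 50 be safer still? Desferal removes iron from transferrin slowly near neutral pH, and wild type grows well there, so wholesale stripping seems unlikely. But wild type may have uptake capacity to spare. Harsher restriction could push a weakened receptor below visible overnight growth, making a merely helpful loop look indispensable. The expression checks address missing protein, but would not catch that error.

I would pour the batch at 30 µg/ml, one step above the lowest concentration that suppresses background growth. My one check would be to test a complete tbpA deletion beside wild type on that batch, with the same transferrin stock, before running the panel. It should fail to grow at the spot. I am fairly confident in 30, although the margin is estimated rather than measured.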